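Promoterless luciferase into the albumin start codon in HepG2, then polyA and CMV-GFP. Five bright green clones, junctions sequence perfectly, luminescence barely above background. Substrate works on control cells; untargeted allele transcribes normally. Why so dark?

My best bet is that the CMV cassette is suppressing the albumin promoter on the targeted allele. A strong promoter can do this even from downstream, and the polyA between them need not protect you, since it ends the transcript but doesn't insulate the promoter. Five dark clones suggest a design problem, so picking more is unlikely to help. GFP only shows that CMV works, and the untargeted allele can't reveal a local effect. Two-cassette donors do work at some loci, so test this before rebuilding.

Start with RT-qPCR for luciferase against albumin, using DNase-treated RNA and a no-RT control.

- If luciferase RNA is low, remove CMV-GFP with Cre or Flp if it is flanked, or with two cassette-specific guides that spare the polyA. Recovered light in the GFP-negative cells would confirm interference.
- If excision doesn't help, look for donor concatemers or backbone by copy-number ddPCR and long-range PCR, since both can hide behind perfect junctions. If the insert is clean, the intronless transcript may simply express poorly.
- If RNA is plentiful, sequence the whole transcript for a coding mutation or an upstream out-of-frame ATG, and test that exact luciferase from an expression plasmid. Assay the medium too, in case yours is a secreted version.

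If you rebuild, I would put 2A-luciferase just before the albumin stop codon, keeping the native introns and 3′ UTR, with no internal promoter. Albumin is expressed strongly enough in HepG2 to sort on a second 2A-linked GFP, and green then reports the same transcript as luciferase. Check luminescence in the pool before spending weeks on clones.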